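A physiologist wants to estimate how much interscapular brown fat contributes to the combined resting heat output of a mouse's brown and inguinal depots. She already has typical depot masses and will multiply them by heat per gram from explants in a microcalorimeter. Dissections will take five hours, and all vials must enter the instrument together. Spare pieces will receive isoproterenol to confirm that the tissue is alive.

**How should the pieces wait?**

Immerse them immediately in nutrient-containing DMEM at 37 °C. Both depots keep approximately their fresh output for up to six hours, so cooling is unnecessary.

**What would ice do to her estimate?**

It could halve brown fat's basal heat, despite mitochondrial preservation buffer and rewarming. Multiplying by mass carries that error into the depot total.

**Would isoproterenol expose the loss?**

No, because stimulated output survives chilling. Evidence on small losses during warm holding is thin, so she should compare basal heat per gram with fresh tissue from each depot.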